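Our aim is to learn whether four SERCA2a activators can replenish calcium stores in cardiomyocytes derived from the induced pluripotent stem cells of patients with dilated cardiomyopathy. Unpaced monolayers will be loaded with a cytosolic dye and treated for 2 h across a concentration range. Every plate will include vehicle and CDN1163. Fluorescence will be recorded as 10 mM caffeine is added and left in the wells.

The conventional analysis sets the CDN1163 response to 100%, which assumes that it changes store content alone. In HL-1 cells it can also make clearance roughly an order of magnitude slower, enlarging the integrated signal and perhaps the peak. Whether human cardiomyocytes behave similarly is uncertain, so we will pilot its top concentration with a three-minute recording.

The primary outcome will be peak minus baseline (ΔF), expressed as a percentage of mean vehicle ΔF for the same cell line and plate. CDN1163 will serve solely as evidence of responsiveness.

Every well will also yield a half-decay time, measured from the peak until half of ΔF is lost, with sampling at least every 2 s. Unfinished decays will be entered as lower bounds. Because SERCA contributes little to decay during sustained caffeine, marked slowing will be treated as a possible off-target effect. Our provisional, unvalidated threshold is double the vehicle value, subject to pilot variability.

Only concentrations below that threshold will enter efficacy comparisons. Promising compounds will proceed to a microsomal ATPase assay.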